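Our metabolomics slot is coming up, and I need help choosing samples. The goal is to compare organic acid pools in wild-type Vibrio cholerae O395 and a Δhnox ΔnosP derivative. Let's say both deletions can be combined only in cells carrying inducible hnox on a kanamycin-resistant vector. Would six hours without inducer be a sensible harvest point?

Cure the vector first. The finished mutant grows almost as well as wild type without it, whereas six hours of depletion may leave protein behind. Passage in unsupplemented LB, replica plate for loss of resistance, and sequence both starting and final clones.

The existing strain also has a stray nadC deletion, which could affect metabolites independently. For that or any other extra mutation, restore the gene and check expression and growth. Submit a strain lacking only that gene alongside the cured null, wild type and each single mutant, all grown without antibiotic or inducer.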